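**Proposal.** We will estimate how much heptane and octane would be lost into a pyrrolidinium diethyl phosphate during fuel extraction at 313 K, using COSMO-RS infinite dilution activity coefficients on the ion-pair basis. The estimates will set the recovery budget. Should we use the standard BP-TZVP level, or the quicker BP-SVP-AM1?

**Review.** This reads as a trade of accuracy against speed, which assumes that the costly step controls the error. Where another approximation controls it, extra effort can leave a prediction worse. That probably applies to the interaction model in COSMO-RS.

In these liquids BP-TZVP happens to run particularly low for large coefficients such as yours. You would overstate the dissolved fuel, and might reject a usable solvent.

Take BP-SVP-AM1, generating every species with AM1 geometries and BP/SVP COSMO single points. It is usually nearest for hydrocarbons, although still low. BP-TZVPD-FINE, the best for alcohols, ketones and ethers, can put alkanes tenfold high. Experience elsewhere is mixed, so test all three against measured alkanes in a diethyl phosphate, choosing the smallest root mean square of ln(predicted/measured). Then see whether the budget survives a twofold error.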